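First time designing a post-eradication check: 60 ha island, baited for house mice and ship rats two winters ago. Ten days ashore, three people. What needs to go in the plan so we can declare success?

Plan for an island-wide grid using several detection methods, with the standard for success agreed beforehand. Your timing is good, because after two breeding seasons any survivors should have multiplied enough to be found. I'd define success as no confirmed sign of either species after at least seven nights across all habitats, assessed separately for rats and mice. If your funder wants a figure, such as 95% probability of absence, run the design through a rapid eradication assessment model before going.

Mice are likelier to survive and harder to detect, so design around them. A 50 m grid gives about 240 stations, manageable for three people on reasonable terrain. Put a peanut butter chew card or wax tag at each and an inked tracking tunnel at every second one. Tighten to 25 m around landings, buildings, seabird colonies and any gaps in bait coverage. On rough ground, use lines 100 m apart with stations every 25 m, accepting lower confidence for mice.

Add 10 to 20 baited cameras at the likeliest spots, plus rat and mouse snap traps in covers that exclude native wildlife. A certified rodent dog is the best extra if you can get one. Allow two days to set out, seven nights running with checks every two or three days, and the last day to retrieve. Between checks, search for droppings and gnawed seeds, and spotlight the shore. Raise devices if crabs are present, and bring plenty of spare cards.

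Cameras usually detect these rodents well, but photos of other animals don't show that a mouse or rat would approach. Results vary between setups, so check each species' detection rate with your devices, using data or a short trial from a similar occupied site, and judge blank results against that.

Decide now how you'll handle suspicious sign: photograph it, keep it for expert review, and surround the spot with traps and cameras. Preserve tissue from any rodent in 95% ethanol, since comparison with pre-baiting and mainland samples can separate survivors from new arrivals.

Finally, include permits, biosecurity checks on your own gear, and a log of working device nights and unreachable areas, because the declaration rests on documented effort. Leave permanent monitoring stations at the landings.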